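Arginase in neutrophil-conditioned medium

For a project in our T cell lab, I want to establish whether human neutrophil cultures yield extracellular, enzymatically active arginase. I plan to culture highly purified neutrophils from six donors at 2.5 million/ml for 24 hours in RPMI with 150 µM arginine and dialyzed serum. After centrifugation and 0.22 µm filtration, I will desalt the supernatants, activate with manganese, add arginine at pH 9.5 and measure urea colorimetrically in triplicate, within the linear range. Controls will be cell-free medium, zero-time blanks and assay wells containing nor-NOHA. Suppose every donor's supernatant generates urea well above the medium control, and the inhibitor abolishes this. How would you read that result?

Urea could reach these wells by several routes, so I first want to know whether anything besides neutrophil-derived arginase fits. Serum can contain arginase, which dialysis would not remove, but the cell-free medium contains the same serum. Conditioned medium differs from that control in also carrying accumulated urea and other metabolites that might affect the color reaction. Desalting removes most of these, and the zero-time blanks account for the remainder. Loss of the signal with nor-NOHA then ties the newly formed urea to arginase.

Could the enzyme come from other cells, or from cells carried into the assay? Red cells contain arginase, but high purity makes them an unlikely main source across six donors. Centrifugation and filtration should remove intact cells, although small vesicles may pass, and their contents would still be extracellular.

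Many neutrophils will become apoptotic over 24 hours, and some will lyse. That would undermine a claim of regulated secretion, but the question is whether the cultures yield extracellular enzyme, and release from dying cells meets that description.

The assay conditions also differ considerably from the culture. Manganese loading, added substrate and pH 9.5 favor arginase and can reveal enzyme that does little at neutral pH with 150 µM arginine. This would matter if I were inferring arginine depletion or T cell suppression. For detecting catalytically competent enzyme, these conditions are appropriate, and the control medium receives the same activation.

I would read the result, with high confidence, as showing that these neutrophil cultures yield extracellular arginase that is active under the assay conditions, and I would go ahead as planned. The remaining risk is overinterpretation, since the result leaves open how the enzyme was released and how much arginine it consumed in culture.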